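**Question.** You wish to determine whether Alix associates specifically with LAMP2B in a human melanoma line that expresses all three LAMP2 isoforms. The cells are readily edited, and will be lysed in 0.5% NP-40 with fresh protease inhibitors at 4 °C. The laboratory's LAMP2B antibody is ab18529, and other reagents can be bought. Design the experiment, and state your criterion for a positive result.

**Model answer.** Degradation by lysosomal proteases is a natural concern, but cold lysis with inhibitors addresses it.

The harder problem is that the target differs from its relatives in only a short, similar stretch. An antibody against such a stretch may retrieve more than one of them, and a pulldown does not record which protein carried each partner. Here LAMP2A, which associates with Alix and CD63, could deliver Alix to the beads. The error would be a false positive for LAMP2B, despite a clean IgG control.

The design must allow for ab18529 precipitating substantial LAMP2A. This probably reflects cross-reactivity, and its extent needs measuring locally because the evidence comes from one cell line. Precipitate equal lysate portions with ab18529, anti-LAMP2A ab18528, pan-LAMP2 and matched IgG, washing in 0.15% NP-40. Blot every eluate with both isoform antibodies and for Alix. If the ab18529 eluate contains LAMP2A, treat it as mixed. Disrupt exon 9A, confirm that LAMP2B and Alix remain in the input, and precipitate again. Count the result as positive only if Alix persists without LAMP2A and disappears without LAMP2B.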